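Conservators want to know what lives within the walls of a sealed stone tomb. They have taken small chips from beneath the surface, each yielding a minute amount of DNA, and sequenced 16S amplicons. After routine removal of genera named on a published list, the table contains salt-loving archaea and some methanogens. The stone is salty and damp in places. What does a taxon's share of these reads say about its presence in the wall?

Let a variant contribute s amplifiable copies from the stone and c copies from handling and reagents. Let S and C be the totals over all variants. Ignoring amplification bias, its share is

p = (s + c)/(S + C).

When S greatly exceeds C, a large p must come from the stone. Here S is small, so p can be substantial even when s = 0.

Deleting listed genera removes a fraction f of reads, giving each survivor

p′ = p/(1 − f).

The term c is still there. Survival would establish presence only if unlisted taxa always had c = 0. But the lists stem mainly from bacterial surveys, and archaea, including methanogens, occur in extraction blanks. Salt and damp tell us nothing about c either. Its typical size is not established, so it must be assessed locally, and the procedure follows.

1. A blank has s = 0 and therefore reveals c. Sequence tool rinses, field blanks, extraction blanks and no-template reactions, with or without visible product.
2. Primers that miss archaea return zero for them whatever c is. Controls must therefore receive every sample primer set. Everything else depends on this.
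3. Since c belongs to individual variants, compare unfiltered counts and prevalence at single-nucleotide resolution. Laboratory blank matches implicate processing, and matches only in field controls implicate sampling.
4. Aerosols and barcode errors can violate s = 0, so check for rich neighboring or co-sequenced samples before deleting. Also inspect listed genera below roughly 97% reference identity, which may be misclassified residents.
5. Controls sample C incompletely. Cross-check using SourceTracker with controls as sources, allow for contaminants in its unknown fraction, and corroborate through independent extractions, genomes or cultures.
6. Recurrence in chips with absence from controls supports s > 0, indicating a probable resident. Comparable representation indicates a possible contaminant. Without controls, s and c cannot be separated, so report the origin as unresolved and test same-lot reagents as a partial remedy.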